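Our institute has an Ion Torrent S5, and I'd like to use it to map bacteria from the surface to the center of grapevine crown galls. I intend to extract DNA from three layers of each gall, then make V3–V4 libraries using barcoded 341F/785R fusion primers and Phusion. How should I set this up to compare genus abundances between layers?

Expect those primers to yield almost entirely host reads. A reverse primer with one 3′-terminal chloroplast mismatch nearly eliminates chloroplast in grapevine galls, though mitochondria remain. Phusion can remove that mismatch, so put one phosphorothioate bond between the last two bases, a safeguard established on other templates. The grapevine success with proofreading mix, apparently without protection, is unexplained, and labs' results differ. Check SILVA coverage, then sequence three extracts and a blank with both pairs on your S5. If chloroplast nearly vanishes, order the full modified set.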